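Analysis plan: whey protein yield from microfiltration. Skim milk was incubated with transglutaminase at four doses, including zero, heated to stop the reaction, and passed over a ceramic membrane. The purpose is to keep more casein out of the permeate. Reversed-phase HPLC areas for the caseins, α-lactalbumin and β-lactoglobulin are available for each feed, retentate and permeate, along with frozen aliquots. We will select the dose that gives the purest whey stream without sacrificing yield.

Yield would ordinarily be calculated from HPLC whey peaks, but in cross-linked milk these can grow while the monomers decline, probably because reaction products co-elute. Inflated feed and retentate values could conceal enzyme damage and make the membrane appear responsible for poor recovery.

Dose selection will therefore rest on three checks.

1. Feed whey areas will be divided by those of the heated zero-dose control. Ratios exceeding one beyond repeatability will flag interference. Ratios near one will remain inconclusive.

2. All feeds will undergo non-reducing SDS-PAGE on 4–20% gels with milk protein standards. Dose-dependent fading of whey monomers will count as modification regardless of HPLC, with percentages assigned only by calibrated densitometry.

3. Each stream will be adjusted to pH 4.6, filtered at 0.45 µm and analysed by Dumas combustion. Protein equals nitrogen × 6.38, corrected for dilution and non-protein nitrogen. Filtrates will be checked on gels for soluble cross-linked material.

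These bulk concentrations will give retention (treated feed/control feed), transmission (permeate/retentate) and, with stream volumes, yield. No dose will be recommended on peak areas alone.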